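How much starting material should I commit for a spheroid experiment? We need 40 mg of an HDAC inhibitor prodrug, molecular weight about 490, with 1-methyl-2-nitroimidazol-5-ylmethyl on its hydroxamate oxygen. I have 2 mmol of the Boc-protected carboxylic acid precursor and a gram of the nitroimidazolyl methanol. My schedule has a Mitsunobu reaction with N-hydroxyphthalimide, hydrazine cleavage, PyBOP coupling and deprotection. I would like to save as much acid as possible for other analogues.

Budget about 0.6 mmol, but change the route before spending any. Your hydrazine step releases O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine, which is too unstable to base a material estimate on. Nobody can promise that chilling it or hurrying will help. Install the mask on the finished hydroxamic acid instead.

1. Activate the protected acid with carbonyldiimidazole (1.5 equivalents) in dry THF for an hour, then stir with hydroxylamine hydrochloride (2 equivalents) for 18 hours. Allow for 50–65%.
2. Turn your alcohol into the chloride, treating it as a potent alkylator.
3. Deprotonate the hydroxamic acid with sodium hydride in dry DMF at −5 °C for 20 minutes. Add the chloride and leave for 18 hours at room temperature, trying 1.0–1.1 equivalents of each reagent. Allow for 70–85% of O-alkyl product. This mixture can run away, so keep it small and unheated.
4. Deprotect with TFA and triisopropylsilane in dichloromethane and purify by HPLC, allowing for 50–60%.

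At 20–30% overall, 0.6 mmol gives roughly 60–90 mg. Those yields rest on one cinnamic scaffold, so pilot yours first.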